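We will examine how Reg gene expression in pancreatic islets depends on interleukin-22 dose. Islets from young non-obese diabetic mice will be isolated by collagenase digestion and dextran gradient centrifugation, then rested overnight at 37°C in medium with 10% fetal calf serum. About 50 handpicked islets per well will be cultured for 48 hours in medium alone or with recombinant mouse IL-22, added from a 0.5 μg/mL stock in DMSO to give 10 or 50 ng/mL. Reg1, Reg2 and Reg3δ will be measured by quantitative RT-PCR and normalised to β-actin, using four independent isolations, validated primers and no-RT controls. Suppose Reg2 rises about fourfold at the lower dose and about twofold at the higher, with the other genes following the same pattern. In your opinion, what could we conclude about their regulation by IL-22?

You could conclude very little about dose dependence, because the higher dose comes with enough DMSO to damage the islets. The result would be compatible with IL-22 inducing Reg genes, but it would not show that the response peaks at 10 ng/mL or is suppressed at 50 ng/mL.

A smaller response at the higher dose raises the question of whether the cells are dying. IL-22 itself is unlikely to be responsible, since 50 ng/mL is an ordinary culture concentration. The difficulty is the dilute stock. At 500 ng/mL, it must be diluted 1 in 50 for the lower dose and 1 in 10 for the higher, giving 2% and 10% DMSO. Cultures are usually kept at about 0.1% to 0.5%. Two days in 10% DMSO would be expected to kill or severely injure many islet cells, and even 2% can alter transcription.

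The medium-only control contains no solvent, so it cannot separate these effects. Reg genes respond to injury, which means that even the fourfold rise could be partly due to DMSO. The same pattern in all three genes is what general damage could produce, and normalising to β-actin will not correct for it when the surviving cell population and the reference transcript may both change. Independent isolations would simply reproduce the confounding.

Prepare fresh IL-22 in an aqueous buffer with carrier protein, such as PBS with 0.1% BSA, at roughly 10 to 100 μg/mL, and give every well the same amount of vehicle. Adding a 10% DMSO control to the present design would only compare damaged cultures. Repeat with several doses, such as 1, 10, 50 and 100 ng/mL, and measure viability and a second reference gene. If the decline persists in healthy islets, it would then be reasonable to investigate feedback, for example through SOCS3.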